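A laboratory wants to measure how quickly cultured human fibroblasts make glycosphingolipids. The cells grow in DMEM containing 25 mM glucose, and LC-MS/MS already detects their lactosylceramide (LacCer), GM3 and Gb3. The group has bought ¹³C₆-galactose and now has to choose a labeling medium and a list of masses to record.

**1. Most people would first cut the glucose to avoid diluting the tracer. Should this group?**

No. It should add 2.5 mM tracer to regular 25 mM glucose medium, without starvation. Low-glucose and glucose-free media both reportedly give much weaker labeling. Fibroblasts use galactose poorly as fuel, so restriction probably loses more in synthesis than it gains in enrichment.

**2. Which masses reveal newly made lipid?**

Add 6.02 per labeled hexose to each singly charged precursor. Record M+6 and M+12 for LacCer and GM3, and those plus M+18 for Gb3. Cells convert UDP-galactose to UDP-glucose, so both hexoses acquire label even in high glucose. Recording only M+6 misses more than two thirds of labeled LacCer and GM3.

**3. How can the group check its choices?**

It should confirm that labeling rises between 7 and 38 hours and that M+12 dominates labeled LacCer and GM3. The evidence on media is only qualitative, so any glucose reduction needs a 24-hour pilot at 0, 5 and 25 mM with constant tracer, comparing both labeled fraction and labeled amount per milligram of protein.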